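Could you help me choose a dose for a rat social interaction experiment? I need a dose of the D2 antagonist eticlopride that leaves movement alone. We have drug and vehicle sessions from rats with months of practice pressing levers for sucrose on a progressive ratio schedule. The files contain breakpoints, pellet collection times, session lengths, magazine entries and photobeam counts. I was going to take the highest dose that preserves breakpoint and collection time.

That shortcut could label a dose as free of motor effects when it makes rats move less, which you might later mistake for reduced sociability. Pressing and pellet collection are both heavily practised, and such cued actions can survive dopamine blockade that reduces spontaneous activity.

Start with the photobeams. For each dose, divide the counts in each zone by session length, since rats that quit sooner have less time to accumulate them. Compare the lever end, the far end and the magazine with the same rat's matching vehicle sessions, and inspect the confidence intervals.

Reject a dose that lowers these rates even if task performance is perfect. A decline across all zones particularly suggests general motor suppression. Keep the injection delay the same in your social experiment, because changing it can change the effect.

The support for this pattern comes from limited mouse touchscreen work, and rats on levers may show a different order of sensitivity. Confirm your candidate dose against vehicle by measuring locomotion in rats placed alone in the social arena.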